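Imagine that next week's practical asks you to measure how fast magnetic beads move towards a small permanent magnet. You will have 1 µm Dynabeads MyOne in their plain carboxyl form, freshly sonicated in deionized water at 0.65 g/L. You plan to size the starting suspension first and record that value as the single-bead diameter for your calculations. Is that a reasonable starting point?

Ask yourselves what is on the bead. If we had coupled oligo(dT) to these particles and loaded them with RNA, water would be a poor choice. Beads prepared that way gather into clumps several micrometres across within minutes, even while you stir. We would have to sonicate them and work in high-salt lysis/binding buffer containing SDS.

But yours are plain carboxyl beads, with neither oligo(dT) nor RNA attached. Freshly dispersed at this concentration, they stay single in water. The diameter you measure is therefore a proper single-bead reference, and you have no reason to change the liquid.

So take a background reading with clean deionized water, add your sample, and collect a few replicate size distributions before the beads go near the magnet. Write down the coating and concentration alongside the result, so that a reader knows which material it describes. Then put that diameter into your calculations and get on with the migration measurement in water.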